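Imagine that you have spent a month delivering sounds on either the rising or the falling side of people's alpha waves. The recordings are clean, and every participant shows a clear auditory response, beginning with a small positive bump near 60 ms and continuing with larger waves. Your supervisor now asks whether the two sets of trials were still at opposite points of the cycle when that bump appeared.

Answer using only samples up to the bump. Take their Fourier transform, zero the negative half, double the positive half, and apply the complex response of a causal filter spanning 25% either side of alpha frequency. After inversion, the final sample's angle shows where the rhythm was heading.

Why stop there? Zero-phase filtering looks ahead, and can shrink 180° at onset to a few tens of degrees at the bump, probably by borrowing from those larger waves. Run both versions to see. Such a collapse can follow flawless targeting, so judge your timing at onset.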